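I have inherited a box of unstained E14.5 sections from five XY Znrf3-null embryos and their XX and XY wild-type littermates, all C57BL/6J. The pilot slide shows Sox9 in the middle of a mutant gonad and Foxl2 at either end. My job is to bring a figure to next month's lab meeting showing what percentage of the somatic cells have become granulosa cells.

The natural first move is to mask the rete and interstitium and count whatever has Foxl2 without Sox9. But these mutants make many extra supporting-like cells, which turn on ovarian genes, Foxl2 included. Pax8 expression reaches the poles, so my mask would probably leave plenty behind.

I will therefore stain Pax8 together with Foxl2, Sox9 and Nr5a1. The threshold matters most, because the supporting-like cells richest in Foxl2 have the faintest Pax8. Mesonephric tubules will show that the antibody worked, but negative-control background will set my cutoff.

Scoring each pole, the centre and the mesonephric border separately, I will call Foxl2 cells lacking both Pax8 and Sox9 candidates, and list Foxl2/Pax8 cells as possible supporting-like cells. My figure will show 100 × candidates / gonadal somatic cells beside the percentage for all Foxl2-positive, Sox9-negative cells.

The truth need not lie between them, since this panel is unvalidated and no known marker separates the types cleanly. I will label the figure provisional until we have single-cell RNA sequencing.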